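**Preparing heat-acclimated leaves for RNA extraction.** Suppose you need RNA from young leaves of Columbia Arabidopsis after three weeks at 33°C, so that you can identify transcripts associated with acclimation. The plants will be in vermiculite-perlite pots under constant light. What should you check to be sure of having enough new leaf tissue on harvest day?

Hold relative humidity at 80% or above, verified at plant height. Potted Columbia needs about that much to keep growing for weeks beyond roughly 32°C, though this rests on informal experience. Heat and watering alone may give you RNA from stalled plants, and such stalling would not prove that 33°C is too hot. If humidifying is expensive, first count new leaves over three weeks at 33°C in ordinary air, ordinary air with sub-irrigation, and humid air, then adopt the cheapest treatment that sustains growth. Otherwise, raise the setting before transferring the plants.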